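Seeing a noisy map of accessible DNA, you might blame poor nuclei. But in assays that also read RNA from each nucleus, noise can arise during the long RNA-copying incubation. Magnesium probably revives a leftover tagging enzyme, which cuts DNA that was originally packed away.

Or take an enzyme that modifies arginine twice. Find a singly modified molecule and you might call it an intermediate, yet it possibly comes from the final product falling apart in the tube. In each case, the sample has carried on reacting after the moment we meant to capture.

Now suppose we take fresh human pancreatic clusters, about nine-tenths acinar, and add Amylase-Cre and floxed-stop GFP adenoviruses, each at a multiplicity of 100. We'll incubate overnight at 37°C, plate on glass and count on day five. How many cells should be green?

Again we have hours in which the original state can slip away. Our reacting sample is the living cell, which turns duct-like and silences the very promoter that must drive Cre. Expect a small minority, badly understating how many began as acinar.

What we need is a reversible pause, and it turns out that cold holds the acinar state while letting adenovirus transduce. So give the same dose overnight at 4°C in serum-free medium. Then wash, add 5% serum and warm to 37°C so that Cre and GFP can be made. Five days on, expect nearly three cells in ten to be green, which beats the warm night.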